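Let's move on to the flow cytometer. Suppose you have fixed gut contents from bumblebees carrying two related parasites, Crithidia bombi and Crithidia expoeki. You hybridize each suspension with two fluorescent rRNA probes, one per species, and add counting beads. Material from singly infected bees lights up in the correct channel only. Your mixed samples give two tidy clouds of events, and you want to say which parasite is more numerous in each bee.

You will be tempted to add the clouds together and call that everybody. But where does a parasite go if its probe fails to label it? It sinks into the debris, and the other species' percentage rises. Your controls never showed that all cells in a mixed sample get labelled.

So take a matched aliquot from every bee, because the losses can vary, and hybridize it with a probe covering the whole genus. Call that concentration G, and the species concentrations A and B. Run replicates to learn your counting noise.

If A plus B matches G, use your ordinary percentages. If it overshoots, suspect cross-binding or a weak genus signal. If it undershoots, report 1 − (A + B)/G as unassigned, and don't share it out.

Imagine G is 200, A is 70 and B is 30. You would have announced 70 percent. Yet half the cells are unidentified, and the share runs from A/G to 1 − B/G, or 35 to 85 percent. You have no winner.

That range comes from reasoning and hasn't been validated. It requires just two species, equally visible to the genus probe.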